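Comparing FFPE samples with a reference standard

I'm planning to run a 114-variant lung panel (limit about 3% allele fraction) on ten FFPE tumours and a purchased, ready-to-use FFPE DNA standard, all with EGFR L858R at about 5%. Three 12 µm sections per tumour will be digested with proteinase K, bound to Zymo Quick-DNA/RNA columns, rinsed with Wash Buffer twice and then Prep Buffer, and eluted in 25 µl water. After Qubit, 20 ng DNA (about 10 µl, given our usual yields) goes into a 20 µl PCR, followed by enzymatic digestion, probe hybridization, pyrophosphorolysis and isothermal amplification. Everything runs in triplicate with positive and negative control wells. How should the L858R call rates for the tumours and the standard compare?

I'll start with copy numbers. Twenty nanograms is roughly 6,000 genome copies, so 5% gives about 300 mutant copies. Even if fixation leaves only a fifth amplifiable, I have about 60, which should usually be enough. Sampling alone shouldn't separate the tumours much from the standard.

The wash order bothers me more. These columns normally get Prep Buffer first and then Wash Buffer twice. Prep Buffer contains concentrated chaotropic salt, and the ethanolic washes are what remove it. Here it comes last, so whatever stays in the column goes straight into the eluate.

As a rough estimate, retaining 1–2 µl of buffer with 2–4 M guanidinium would put 80–320 mM into the 25 µl eluate. Since that eluate makes up half the PCR, the reaction would contain about 40–160 mM, along with some ethanol. Polymerases commonly begin to suffer at tens of millimolar and can fail around 100 mM. A 1 µl addition might dilute the problem away, but 10 µl won't, and the later steps cannot recover a product that was never amplified. With 5% so close to the 3% limit, I have little room even for partial inhibition.

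Would I notice beforehand? Qubit dilutes the sample heavily and could give a plausible reading. The purchased standard and the control wells never pass through these columns, so they would look fine.

As written, I expect the standard to be called in essentially every replicate and the tumours much less often, with false negatives or invalid results and possibly complete failure. I would change the order to Prep Buffer followed by two washes, spin the column dry and then elute, repurifying any existing eluates. Spiking the standard into a blank column eluate would confirm that inhibition is gone, after which the call rates should be similarly high.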